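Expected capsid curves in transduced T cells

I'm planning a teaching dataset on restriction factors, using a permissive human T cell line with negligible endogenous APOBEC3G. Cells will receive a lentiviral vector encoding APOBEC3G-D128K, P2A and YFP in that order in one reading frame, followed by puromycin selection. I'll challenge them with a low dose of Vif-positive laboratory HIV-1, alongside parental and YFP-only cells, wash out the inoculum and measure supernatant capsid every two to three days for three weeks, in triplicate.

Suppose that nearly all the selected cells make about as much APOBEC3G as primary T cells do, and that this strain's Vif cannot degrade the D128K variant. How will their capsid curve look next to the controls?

Let's follow a virus into one of the selected cells. It was made without APOBEC3G, and the enzyme waiting in the target cell does little to an incoming core. It therefore reverse transcribes and integrates about as well as in the controls, and within a day or two the cell releases capsid. Vif is now present but cannot clear D128K, so the enzyme boards the budding particles. When these enter the next cell, it hinders reverse transcription and deaminates minus-strand cytosines, leaving mostly ruined genomes.

Now let's take the enzyme's view. It leaves the ribosome with about twenty P2A residues on its C terminus, and we might worry that these obstruct it. But packaging depends mainly on RNA binding by the N-terminal domain, and APOBEC3G generally remains antiviral with C-terminal tags. The tail would have to remove most of its activity to restore control-like spread, which is unlikely. A little uncleaved YFP fusion should not change that.

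Could the virus find a refuge over three weeks? A few cells may express little enzyme, but their progeny viruses mostly land in protected cells and meet the same dead end one round later. Escape through Vif mutation is possible, although a low inoculum and so little replication give it few opportunities.

So we draw the parental and YFP-only curves together, climbing by several orders of magnitude, peaking at roughly one to two weeks, and then levelling or falling as cells die. We draw the D128K curve near baseline, perhaps with a small early bump from first-round infection, and keep it far below the controls through three weeks. Any late rise should be delayed and weak, because each round of spread is restricted again.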